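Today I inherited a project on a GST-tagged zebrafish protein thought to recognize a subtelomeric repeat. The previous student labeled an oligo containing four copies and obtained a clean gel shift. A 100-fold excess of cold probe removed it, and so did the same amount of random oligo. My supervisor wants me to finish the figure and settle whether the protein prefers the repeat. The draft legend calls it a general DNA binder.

What would a selective protein have done in those lanes? With limiting protein and saturating probe, the remaining signal is about 1/(1 + x/r), where x is fold excess and r is competitor Kd over probe Kd. A tenfold preference leaves just 9%, which I could easily read as nothing. Also, only one strand was offered. If its complement is the real target, no titration against random DNA will tell me. Above all, I need affinities for both strands.

1. I'll prepare each strand separately, the duplex, and scrambled controls of the same length and composition, all biotinylated.

2. I'll vary the copy number at constant total length and look for a plateau, since a single copy could give a false negative.

3. For surface plasmon resonance, I'll immobilize each DNA at about 60 response units. I'll run a blank and then 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation, adjusting the range to bracket each Kd.

4. I'll fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration, or use koff/kon if simple kinetics fit. Repeats offer multiple sites, so I'll express preference as a ratio of apparent Kd values. Anything too weak to fit gets only a lower bound on Kd.

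5. I'll check that GST alone doesn't bind and that a binding-site mutant, if we have one, binds less.

Buffer and immobilization could make the chip and gel disagree. If they do, I'll repeat the gel with the tightest-binding DNA, subsaturating protein and graded competitor doses.

I don't know how often this gel pattern hides selectivity, and similar affinities would support nonspecific binding within my panel. Neither outcome establishes targeting in fish. For now, the legend will say that the protein binds DNA, including unrelated DNA in excess, and that its preference is undetermined.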